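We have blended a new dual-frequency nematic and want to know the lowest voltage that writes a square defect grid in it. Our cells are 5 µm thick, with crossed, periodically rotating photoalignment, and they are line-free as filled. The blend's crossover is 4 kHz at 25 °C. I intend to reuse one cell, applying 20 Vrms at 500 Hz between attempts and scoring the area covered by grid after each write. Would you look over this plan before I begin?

A threshold measured that way could come out too low, because grid left from one attempt would be credited to the next. Your 500 Hz step aligns the bulk vertically, but it need not carry the cell over the barrier to the line-free texture. Parts of the network can reappear afterward, even following 20 Vrms. Break the lines up near crossover before every attempt.

1. Stabilize the stage at 25 °C, and confirm the frequency at which the field's aligning effect reverses.
2. Apply about 8 Vrms at 12 kHz and lower the frequency steadily to 2 kHz, keeping the amplitude fixed. Take tens of seconds. This is the essential step, because strong director fluctuations around crossover destabilize the network.
3. Watch for flickering and fragmenting lines. If lines persist, go more slowly or add a little voltage, which a 5 µm gap may need. Be sparing, since heating scales roughly as fV² and pushes the crossover upward.
4. Keep driving at 2 kHz until the cell is mostly upright with no lines, and then switch off.
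5. Let it relax and photograph it with and without polarizers, since crossed polarizers can conceal fine lines. A few boundaries between shifted domains are fine. Any periodic patch means you must erase again.
6. Write by applying low frequency and jumping immediately to well above crossover at your test voltage. Around 14 to 20 Vrms is a sensible place to begin before working downward. Going straight to high frequency from the line-free state gives a diagonal network instead.
7. Score the grid area, return to step 2, and repeat each voltage in shuffled order.

This reset rests on qualitative observations of very few mixtures, so treat the settings as starting values. Include blank cycles in which you erase a full grid, skip writing and score anyway. Trust your threshold only if those blanks stay free of grid.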